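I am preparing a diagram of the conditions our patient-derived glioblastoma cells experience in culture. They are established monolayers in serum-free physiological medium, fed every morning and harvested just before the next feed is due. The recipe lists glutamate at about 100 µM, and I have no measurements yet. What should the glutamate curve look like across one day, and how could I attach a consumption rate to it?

Draw a short pulse, with 100 µM at feeding, roughly 30 to 60 µM at 1 hour as an interpolation, and near zero from 3 hours onward. Your cells probably reach harvest after about 21 hours with little glutamate. A gentle slope would exaggerate exposure, and medium collected at harvest would reveal only what you supplied. Not every lab sees such fast clearance, so check at 0, 0.5, 1, 2 and 3 hours beside cell-free wells. The corrected early fall (µM per hour), times volume (mL), over protein (mg), gives nmol per hour per mg.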